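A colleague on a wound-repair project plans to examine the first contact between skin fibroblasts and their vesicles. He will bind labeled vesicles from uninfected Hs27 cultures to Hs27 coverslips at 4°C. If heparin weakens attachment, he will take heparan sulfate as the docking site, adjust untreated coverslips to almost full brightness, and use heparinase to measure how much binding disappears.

**Review:** The plan needs to accommodate increased binding. These preparations bind heparin and are partly blocked by it, but their cold attachment grows about 2- to 2.5-fold after heparan sulfate is digested from either the cell or the vesicle surface. Almost saturated controls could conceal most of that change.

Because laboratories report differing outcomes, he should check his cultures with repeated pairs of mock and digested coverslips, equally dosed, with removal verified by immunostaining. Proceed with common, unsaturated settings spanning a decrease and a several-fold increase, and assign heparan sulfate's role from digestion.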